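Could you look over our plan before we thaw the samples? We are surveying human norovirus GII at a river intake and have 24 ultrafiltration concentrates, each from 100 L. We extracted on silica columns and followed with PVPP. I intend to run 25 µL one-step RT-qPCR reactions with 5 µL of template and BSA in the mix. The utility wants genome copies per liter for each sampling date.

Add T4 gene 32 protein (gp32) at 25 ng/µL alongside non-acetylated BSA at 400 ng/µL, both final. Humic material concentrates with your virus, and enough can pass both columns to depress your counts. BSA often buys a cycle at most, whereas gp32 can buy five or more, probably by assisting reverse transcription.

For 100 reactions, include 6.25 µL of 10 mg/mL gp32 and 50 µL of 20 mg/mL BSA in the master mix. Use it for the standards too.

Support for this recipe is thin and results vary between laboratories, so test it first. Spike norovirus RNA into your most troublesome extracts and into clean water. On one plate, run triplicates with neither protein, each alone, and both. Allowing for native virus, subtract water Ct from extract Ct, and choose the mix with the fewest failures and shortest delay.

Then spike-check every sample with the GII assay itself, since a surrogate can understate inhibition. If a delay exceeds about two cycles, dilute or repurify and retest. Call any negative that stays inhibited inconclusive.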